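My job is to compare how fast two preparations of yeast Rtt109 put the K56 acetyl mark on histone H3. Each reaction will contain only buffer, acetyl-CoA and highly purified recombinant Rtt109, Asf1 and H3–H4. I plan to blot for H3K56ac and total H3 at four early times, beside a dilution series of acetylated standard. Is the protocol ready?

Most people would ask about saturated bands, but the dilution series will show me which lie in the linear range.

I am, though, inferring a rate from how much product is present, and that misleads whenever something consumes the product meanwhile. Protein released from yeast prion aggregates, for instance, can go unnoticed because the aggregates keep recapturing it. H3K56ac itself barely shifts at a repaired break in living yeast, seemingly because sirtuins take it straight off, and it rises briefly only when they are inhibited.

Is there a consumer in my tubes? The ingredients include no deacetylase, nor the NAD+ that a sirtuin would need. The acetyl group is stable over such an incubation, so each one added will still be there when I stop the reaction.

I can run the protocol as written. I'll use equal amounts of the two enzymes, normalise H3K56ac to H3, and compare the initial slopes as measures of acetylation rate.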